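Immunologists shorten peptides to isolate the piece that a T cell recognises. A nine-residue core sits in the groove of a display protein, so the overhang looks expendable. Yet leaving only two residues ahead of the core can blunt the response, possibly because those farther out help keep it seated.

The wider point is that a part which seems merely adjacent to the action may be helping it happen.

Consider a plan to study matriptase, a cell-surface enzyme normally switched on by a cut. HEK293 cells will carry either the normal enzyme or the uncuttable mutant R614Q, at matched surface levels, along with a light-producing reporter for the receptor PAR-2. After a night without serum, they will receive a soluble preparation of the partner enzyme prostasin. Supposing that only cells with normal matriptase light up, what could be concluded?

This experiment also uses an abbreviated molecule, and risks losing whatever help the omitted part provides. Prostasin's catalytic portion corresponds to the peptide core, and its absent membrane anchor to the overhang. Darkness would invite the verdict that matriptase must be cut to signal, when it might reflect only the way its partner was offered. Neither the bright control nor the matched levels could tell these apart.

That verdict would in fact be wrong. R614Q ignores soluble prostasin, but signals about as strongly as normal matriptase when cells make active, anchored prostasin themselves. The weaker, uncut enzyme probably needs its partner in the same membrane, although this is unproven. Any such negative should be retested by introducing 100 ng of full-length prostasin DNA per well of a 24-well plate, holding the inhibitor HAI-1 constant and using inactive S238A prostasin as a control.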